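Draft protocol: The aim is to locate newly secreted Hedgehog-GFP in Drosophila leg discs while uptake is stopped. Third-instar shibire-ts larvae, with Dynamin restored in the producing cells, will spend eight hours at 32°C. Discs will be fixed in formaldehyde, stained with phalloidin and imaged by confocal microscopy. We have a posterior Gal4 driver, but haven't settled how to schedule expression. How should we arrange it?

Comments: The question concerns recent molecules, but the tag labels those of every age. Anything made beforehand will be trapped too, and may dominate the image. Leaving Gal4 active throughout development could therefore send you to the wrong face of the epithelium.

In blocked wing discs, constitutive Hedgehog accumulates basally, probably owing to older protein or higher dose, whereas Hedgehog induced with the block forms apically biased puncta without that accumulation. For leg discs this is a suspicion, so test it:

1. Add Gal80ts and rear at 18°C.
2. Start expression and the block with one shift to 32°C.
3. Process uninduced, unblocked and constitutive controls.
4. Image the full depth and lumen at about 0.5 µm spacing.
5. Compare orthogonal views, and locate new protein from the induced discs.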